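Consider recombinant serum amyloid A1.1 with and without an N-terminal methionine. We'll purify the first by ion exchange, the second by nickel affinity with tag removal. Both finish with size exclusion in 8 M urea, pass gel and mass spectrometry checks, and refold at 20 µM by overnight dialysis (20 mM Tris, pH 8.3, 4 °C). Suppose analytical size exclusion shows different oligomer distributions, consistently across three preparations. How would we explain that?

I start by asking whether one residue could plausibly do this. The N-terminal helix of serum amyloid A is involved in self-association, and its oligomers are only marginally stable. Methionine adds a hydrophobic side chain and displaces the charged amino terminus. A small energy change, repeated across several subunits, could readily shift the distribution.

Still, purification route travels with sequence here. Ion exchange brings salt, while nickel affinity brings imidazole, leached metal and then a protease, and either resin might select certain conformers or bound lipids. But size exclusion in 8 M urea should erase earlier conformations and remove small solutes, with dialysis diluting them further. To reorganise much of a 20 µM sample, nickel or lipid would probably need to survive at micromolar levels, which is unlikely with the protein unfolded and its tag gone. A cleavage scar, retained tag or clipping would show in the mass.

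What else does the urea do? It generates cyanate, which can carbamylate the amino terminus and lysines. That adds 43 Da, just as methionine oxidation during handling adds 16 Da, and enough of either to shift the bulk distribution should have failed the mass check. Little further carbamylation should occur during cold dialysis, as urea leaves and Tris competes for cyanate.

Finally, dialysis membranes, tubes and the analytical column can adsorb this sticky protein, while column dilution or warming, which also lowers the pH of Tris, can shift assembly. Both proteins meet the same conditions, however, so a reproducibly different response would itself point to their sequences.

I would therefore attribute the difference to the N-terminal methionine altering subunit packing or the assembly pathway during refolding. The exact proportions are specific to these conditions, but the two forms are not interchangeable, and the methionine-free protein is the one that matches the natural mature sequence.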